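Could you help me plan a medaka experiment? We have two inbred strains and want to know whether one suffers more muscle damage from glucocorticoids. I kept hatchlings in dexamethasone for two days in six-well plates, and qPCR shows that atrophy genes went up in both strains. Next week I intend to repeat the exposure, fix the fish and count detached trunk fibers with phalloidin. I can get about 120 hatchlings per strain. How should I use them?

Spend the first few on calibrating a warm swim immediately before fixation. Steroid-treated zebrafish larvae can stain normally despite active atrophy genes, probably because they move too little to tear weakened fibers. Your strains could likewise both score zero while differing in fragility.

The zebrafish starting point is 39 °C for one hour, awake and swimming freely. Its transfer to medaka is uncertain, so adjust temperature and duration until treated fish of your reference strain show mild detachment and vehicle fish stay nearly intact. Ease off if any die.

Then divide each strain into steroid and vehicle, with and without heat, allowing at least 20 fish per group over three independent runs. Match volumes and timing, and measure the water temperature. Watch activity, since a sluggish strain could look falsely resistant. Anesthetize only after the swim, fix promptly, and count recoiled fibers on coded samples.

Compare the proportions with no, mild and severe damage using an exact test. Heat can harm proteins directly, so your conclusion will concern fragility under heat challenge.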